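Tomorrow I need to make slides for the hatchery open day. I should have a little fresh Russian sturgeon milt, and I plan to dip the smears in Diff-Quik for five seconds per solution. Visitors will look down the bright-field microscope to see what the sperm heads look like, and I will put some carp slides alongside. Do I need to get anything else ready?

I would need a different preparation if I were measuring heads and tails together. In this species, standard or one-minute Diff-Quik swells the heads, and five-second dips leave the tails barely visible, so that job calls for Spermac.

My visitors, though, are only going to view heads. Five seconds per solution shows those adequately, without visible swelling, and faint tails take nothing away from the display. I will use the kit I have, time each dip, let the smears dry and set up the microscope as planned.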